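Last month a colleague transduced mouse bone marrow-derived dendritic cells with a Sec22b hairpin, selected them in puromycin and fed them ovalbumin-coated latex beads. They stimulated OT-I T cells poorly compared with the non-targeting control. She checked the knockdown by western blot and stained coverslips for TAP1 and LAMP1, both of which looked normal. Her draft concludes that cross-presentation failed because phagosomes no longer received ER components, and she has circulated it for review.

Co-stain Sec22b with insulin-regulated aminopeptidase (IRAP) and syntaxin 6 before keeping that conclusion. Sec22b shRNA can almost erase the storage endosomes carrying these proteins while TAP1 and LAMP1 look normal, and IRAP loss alone speeds phagosome maturation and weakens cross-presentation.

Collect unsaturated confocal stacks of both cultures at identical settings, then plot each marker's mean intensity against Sec22b, cell by cell. If both fall with Sec22b, the draft may overstate ER delivery's role. If both hold steady, this alternative is unlikely. The loss could be off-target, so test rescue with shRNA-resistant Sec22b.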